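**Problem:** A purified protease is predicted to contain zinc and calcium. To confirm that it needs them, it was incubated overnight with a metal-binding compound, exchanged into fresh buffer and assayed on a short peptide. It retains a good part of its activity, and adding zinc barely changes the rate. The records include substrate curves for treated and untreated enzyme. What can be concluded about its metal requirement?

**Explanation:** Nothing firm follows yet, because rescue depends on the chelator and can require two metals. The collagenase T peptidase domain regains activity after EDTA when zinc and calcium are supplied together. Its loss after overnight 1,10-phenanthroline persists with either metal or both. Other zinc proteases often recover from phenanthroline, and laboratories report mixed outcomes, so establish the pattern yourself.

**Action:** Set up 10 mM EDTA, 10 mM phenanthroline and mock incubations overnight at 4 °C. Desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2. Give aliquots buffer alone, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes in the cold, then assay in matching buffers, with independently repeated triplicates. Select the chelator by this ratio:

Recovery = sample rate / rate of mock given both metals.

An unsupplemented mock may itself be short of metal, inflating recovery as much as twofold.

**Interpretation:** Leftover activity is compatible with success, and rescue may be only a few-fold. For the lowest baseline, assay a stripped aliquot with 1 mM EDTA present instead of stripping repeatedly.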